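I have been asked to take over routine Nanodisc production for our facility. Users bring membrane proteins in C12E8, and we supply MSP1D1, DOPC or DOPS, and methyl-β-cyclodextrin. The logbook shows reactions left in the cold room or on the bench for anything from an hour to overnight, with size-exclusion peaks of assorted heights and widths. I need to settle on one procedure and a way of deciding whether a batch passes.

Each of these traces records how well lipid and scaffold organised themselves as the detergent vanished. Cyclodextrin acts fast, and lipid exchange seems to need warmth to keep up. I should therefore expect cooler batches to contain fewer good discs and to run broader and earlier, even though neither lipid freezes in our cold room. Prolonged standing on the bench offers no advantage over a short warm step.

I will standardise on 5 minutes of equilibration at 30 °C, followed by one promptly mixed dose of cyclodextrin at 1:1 with all the detergent present. Small reactions then get 10 minutes at that temperature, and millilitre ones get 15. Cooling begins with the spin, at 4 °C and 100,000 × g for 20 minutes, and continues through detergent-free chromatography.

A batch passes if its A280 peak is sharp and its protein remains active after resolubilisation. I cannot promise a particular gain, as the temperature dependence comes from protein-free discs. Fragile proteins will get an aliquot test, and unfamiliar detergents, lipids or scaffolds will need an empty-disc temperature and time series first.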